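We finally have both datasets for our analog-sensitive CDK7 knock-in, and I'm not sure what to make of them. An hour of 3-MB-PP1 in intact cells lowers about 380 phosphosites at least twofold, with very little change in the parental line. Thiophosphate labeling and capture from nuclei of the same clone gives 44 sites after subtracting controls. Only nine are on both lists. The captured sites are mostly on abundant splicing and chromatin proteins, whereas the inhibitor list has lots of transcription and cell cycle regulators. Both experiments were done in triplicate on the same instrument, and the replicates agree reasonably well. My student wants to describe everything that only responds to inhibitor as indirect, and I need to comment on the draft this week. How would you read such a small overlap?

The small overlap is unsurprising, and it doesn't make the inhibitor-only sites indirect. Capture favors abundant proteins, loses cysteine-containing peptides and misses sites already occupied, so absence means little. A knock-in that responds well to inhibitor can also label too weakly in nuclei. Still, many sites will be indirect, since CDK7 activates other CDKs.

I'd call the nine "high-confidence direct substrate sites," the other 35 "candidate direct sites," and the remaining 370 or so "CDK7-dependent, directness unresolved." Capture-only sites may turn over slowly or be labeled only in isolated nuclei.

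This week, have your student check how many of the 44 were quantified in the inhibitor experiment, since that is the proper denominator, and whether capture recovered known targets such as SPT5. Missing those would demonstrate its limited sensitivity. In that case, expressing extra CDK7-AS in the clone may improve a later capture. First confirm cyclin H and MAT1 binding and stronger labeling by blot, then check new hits against your inhibitor data. Any site central to the paper deserves a purified kinase assay and a 5 to 15 minute inhibition.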